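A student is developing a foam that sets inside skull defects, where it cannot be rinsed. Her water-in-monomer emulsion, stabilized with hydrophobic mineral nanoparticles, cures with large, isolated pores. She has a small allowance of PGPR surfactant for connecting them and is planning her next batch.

**When and how should she add it?** She should dilute it in monomer and add it just before the final water portion. She should shake each portion in, because centrifugal mixing may fail with particles.

**Why not first or last?** Added first, it can prevent a stable emulsion. Added last, too little may penetrate the particle shells to open the pores.

**Is success assured?** No, findings differ among laboratories. She should compare all three timings at equal dose, checking fractured foams for windows by electron microscopy.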